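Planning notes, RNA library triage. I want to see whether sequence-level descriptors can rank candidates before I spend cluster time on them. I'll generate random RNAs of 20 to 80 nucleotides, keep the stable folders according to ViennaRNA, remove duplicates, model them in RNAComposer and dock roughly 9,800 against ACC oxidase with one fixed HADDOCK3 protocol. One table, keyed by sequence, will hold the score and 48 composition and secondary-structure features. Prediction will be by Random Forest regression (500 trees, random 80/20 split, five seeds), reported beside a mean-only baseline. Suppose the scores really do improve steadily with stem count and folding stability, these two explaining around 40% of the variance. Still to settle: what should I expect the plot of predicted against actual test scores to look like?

I expect a broad, upward-sloping cloud of about 1,960 test points, with R² near 0.4 and correlation around 0.6. Predictions will shrink towards the mean, giving a predicted-against-actual slope of roughly 0.4, with the best and worst scorers both predicted too moderately. RMSE should be roughly 20 to 25% below the baseline, whose predictions form a horizontal line.

Close relatives straddling the split could flatter this, but independently generated, deduplicated sequences of these lengths will rarely be near copies. About 7,800 training examples are also ample for finding two steady trends among 48 features. The expectation holds: a compressed but clear diagonal, similar across seeds and useful for coarse triage.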